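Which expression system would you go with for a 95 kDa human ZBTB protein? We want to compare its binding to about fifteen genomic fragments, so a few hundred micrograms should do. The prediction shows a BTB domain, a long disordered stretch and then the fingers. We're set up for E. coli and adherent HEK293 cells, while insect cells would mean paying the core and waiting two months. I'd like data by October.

I'd use E. coli and express the zinc fingers, with a small trial of the full-length protein alongside. The fingers usually determine sequence preference. The long disordered stretch may get clipped in bacteria, but if the full-length protein comes out intact and active, use it for the comparison.

Clone all the fingers, plus about 20 residues on either side, behind His-MBP, and put the whole coding sequence in the same vector. In Rosetta 2(DE3), induce at an OD600 of 0.6 with 0.2 mM IPTG, add 100 µM zinc sulfate and grow overnight at 18 °C. One litre should be plenty. Purify on amylose, washing with 1 M NaCl to remove bacterial DNA, then on heparin. Keep 10 µM zinc and 1 mM DTT in the buffers, omit EDTA and freeze aliquots in 10% glycerol. Allow three to four weeks, and titrate all fifteen fragments with one prep, since the active fraction varies.

With the fingers alone you will lose BTB dimerization, which could change the ranking of fragments with several sites. I'd therefore clone a FLAG-tagged full-length version in parallel, transfect two 15 cm dishes of HEK293 and make nuclear extract at 48 hours. Test a few strong and weak fragments, with empty-vector extract and an anti-FLAG supershift as controls. Include any that the fingers fail to shift, in case binding needs residues outside them.

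If the rankings disagree, or cooperativity is your real question, purify from ten to twenty dishes. Expect tens of micrograms, which is enough for gel shifts. Insect cells are only worth the wait if you later need much more full-length protein and bacteria can't supply it.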